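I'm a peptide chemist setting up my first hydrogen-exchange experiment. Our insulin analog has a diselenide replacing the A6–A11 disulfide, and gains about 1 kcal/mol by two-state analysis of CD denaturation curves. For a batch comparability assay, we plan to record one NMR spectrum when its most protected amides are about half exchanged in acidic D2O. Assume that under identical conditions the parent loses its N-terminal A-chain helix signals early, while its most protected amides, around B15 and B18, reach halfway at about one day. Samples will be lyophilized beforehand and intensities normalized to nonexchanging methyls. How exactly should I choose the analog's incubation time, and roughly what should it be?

What would the usual calculation give? Near room temperature, 1 kcal/mol lowers the unfolded population about fivefold. If the slowest amides exchange only through that unfolding, one day becomes five or six.

Could the analog instead exchange almost as fast as the parent? The bridge sits at the N-terminal A-chain helix, which loses its signals early. So that segment opens while the B-chain helix stays protected, and the molecule is not one cooperative unit. Better packing around selenium could steady this segment and shift the CD curve. A two-state fit would report that as a global gain. But B15 and B18 benefit only if the opening that exposes them also gives up the improved packing.

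Which account fits better? The bridge is buried, so I expect some coupling to the core. Yet an energy extrapolated from denaturant need not describe the openings in acidic D2O. I lean toward less than fivefold slowing, with modest confidence. The cost of guessing matters too. If the half-life stays at one day, a five-day wait leaves about 3 percent of the signal.

Would handling change this? Lyophilization could promote aggregation, but that is a smaller worry if the samples redissolve with sharp lines. Methyl normalization handles concentration differences. It cannot rescue vanished peaks.

I would therefore set the time from one pilot on a reference batch of the analog. Use the assay's exact pD, temperature, concentration and lyophilization procedure. Record spectra immediately, at about 3, 8 and 24 hours, then at 2, 4 and 8 days, continuing if needed. Fit the normalized B15 and B18 decays and use their measured half-life for every batch.

Provisionally, allow one to two days, and let the pilot fix the number. Do not schedule five days from the CD result alone.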